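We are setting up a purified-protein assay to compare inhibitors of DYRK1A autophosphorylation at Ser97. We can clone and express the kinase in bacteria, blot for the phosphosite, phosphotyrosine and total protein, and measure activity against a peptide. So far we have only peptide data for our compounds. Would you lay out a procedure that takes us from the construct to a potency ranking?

Express the activation-loop mutant Y319E at 6 °C. Ser97 is phosphorylated once during folding, so phosphatase-stripped mature kinase regains essentially nothing with ATP. Cold delays the event, but cold-expressed wild type also fails, apparently because tyrosine phosphorylation must come first. Y319E or Y319D mimics that prerequisite. Keep Tyr321, since acidic replacements there cause aggregation.

1. Clone the mutant into a cold-shock vector with N-terminal GST and C-terminal Twin-Strep tags. Induce E. coli with 1 mM IPTG for 24 hours at 6 °C.
2. Purify cold on Strep-Tactin, then glutathione resin. Keep the protein on the beads and omit phosphatase.
3. Test it beside wild type, with and without ATP. Expect similar peptide activity, but p-Ser97 gain only in the mutant.
4. Put 0.5 pmol kinase in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. At 37 °C, allow 30 minutes with compound (1% DMSO), another 30 after adding BSA to 0.1 mg/ml, and two hours with 100 µM ATP. Using 1 mM ATP can weaken inhibition.
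6. Elute with SDS-urea buffer and probe for p-Ser97, phosphotyrosine and total kinase.
7. Convert the signals to (compound − no ATP)/(vehicle − no ATP), fit four-parameter logistic curves and rank by IC50.
8. Compare the Ser97, tyrosine and peptide readouts. Conventional inhibitors block all three, whereas peptide data can understate an intermediate-selective compound's potency a hundredfold or more.
9. Confirm hits on wild type, because the mutant probably imitates the intermediate incompletely. Add compound before induction in cells or before cell-free translation, where only a small fraction becomes phosphorylated.

This approach is supported only for DYRK1A. For another kinase, first see whether stripped enzyme rephosphorylates the site. If it does not, vary expression temperature and try aspartate and glutamate at each prerequisite site, keeping soluble, ATP-responsive variants.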